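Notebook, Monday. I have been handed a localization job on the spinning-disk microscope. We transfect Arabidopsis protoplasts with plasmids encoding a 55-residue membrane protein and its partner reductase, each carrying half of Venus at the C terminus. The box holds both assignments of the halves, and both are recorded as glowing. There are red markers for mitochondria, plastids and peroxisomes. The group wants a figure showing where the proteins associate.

I am tempted to use just the version with the lighter fragment on the small protein. Yet either fragment is bigger than that protein and could obstruct its targeting. Two glowing samples need not be glowing in the same place, and using protoplasts does nothing to change that.

First, and most important, I will cross both assignments with all three markers and view the six transfections side by side. I also need negative and single-fluorophore controls.

Second, I will keep expression low. Bacterial OD does not apply here, so I will find the lowest plasmid dose that gives usable signal, then increase it at a fixed imaging time. A compartment that appears only at high doses is suspect.

Third, I will score each assignment separately in three experiments, taking Pearson and thresholded Manders coefficients from about ten regions and checking significance by Costes randomization. Movies will separate sustained co-movement from brief encounters. In line profiles, Venus extending beyond an internal marker would suggest the outer membrane.

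Fourth, I need N-terminal fusions, especially of the small protein, so I should start cloning today. I will look for basic residues beside its transmembrane segment as a possible targeting signal. Unassigned fluorescence will call for ER and Golgi markers.

Fifth, I will image each protein alone with intact Venus. A location seen only with the partner could mean recruitment, although the rejoined fluorophore is effectively irreversible and can trap complexes.

Finally, if the versions disagree, the figure will show each. I will mutate the suspected signal while tagging the opposite end, since losing the same compartment would support masking. I will also ask about antibodies for locating untagged protein.

The evidence for this problem is narrow, and I do not know how common it is. Only the comparison will tell me whether it affects our pair.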